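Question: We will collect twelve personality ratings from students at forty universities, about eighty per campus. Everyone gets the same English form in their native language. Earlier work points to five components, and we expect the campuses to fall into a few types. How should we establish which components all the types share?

Best answer: Translation is the customary worry, but one form in everyone's native language disposes of it. The harder matter is that you must decide whether patterns are identical when you only have noisy estimates of them. Estimate each by itself and it acquires quirks from its sample, while rotation may leave shared and unshared parts entangled. Thus, if you ran a PCA per campus or type and required Tucker congruence of .95, you would tend to count too few universal traits. Exactly shared components often miss that mark even after maximal congruence rotation, so a .89 would hardly count against one.

Build the equality into a single model, and ask how little fit you lose. The method is common and cluster-specific simultaneous component analysis. Standardize within campuses, and choose the number of clusters by a scree test on models with every component specific. Then fit versions with zero to five common components, reassigning campuses to their best-fitting cluster until assignments settle. For each version, keep the best of 25 random starting partitions plus one from the all-specific model. Report as shared the largest set that can take identical loadings before explained variance drops appreciably.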